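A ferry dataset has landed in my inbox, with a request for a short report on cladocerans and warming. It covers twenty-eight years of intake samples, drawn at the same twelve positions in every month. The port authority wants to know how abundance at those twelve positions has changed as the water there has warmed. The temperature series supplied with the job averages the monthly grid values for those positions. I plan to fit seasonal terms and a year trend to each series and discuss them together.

Records like this arise because a ship collects plankton wherever its business takes it. The samples occupy a thin selection of the places and months in a region, while the warming rate quoted beside them usually comes from the entire region. In long merchant-ship records from the open North Atlantic, those two can part company. The sampled locations can stay flat or cool while the province warms, even after adjustment for latitude and month, so a plankton trend gets read against warming that the samples never showed.

Is there room for that in my job? The counts come from twelve positions in every month. The temperatures come from those same positions and months, and the port authority is asking about those same positions. No unsampled water enters either the temperature series or the conclusion. The warming rate I calculate is already the rate for my samples.

I will fit a month effect and a linear year term to each series, then report the cladoceran trend against that warming rate as planned.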